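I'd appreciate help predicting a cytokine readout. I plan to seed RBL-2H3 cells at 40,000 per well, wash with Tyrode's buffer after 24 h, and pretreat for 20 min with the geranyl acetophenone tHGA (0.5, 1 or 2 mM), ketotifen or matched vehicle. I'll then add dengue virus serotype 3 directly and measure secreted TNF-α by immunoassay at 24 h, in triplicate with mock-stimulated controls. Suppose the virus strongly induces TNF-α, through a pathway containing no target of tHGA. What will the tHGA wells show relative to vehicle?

If the virus induces TNF-α through a pathway with no tHGA target, the obvious prediction is that the tHGA wells will match vehicle.

That requires the cells to stay healthy, and I doubt they will at these doses. tHGA is a lipophilic phenol with a geranyl chain, the sort of compound normally applied to cells at micromolar to tens of micromolar concentrations. At 0.5–2 mM, roughly 0.15–0.6 mg/mL, it is likely to accumulate in membranes, disrupt them and impair mitochondria, and some may precipitate. No wash is planned before the virus is added, so exposure lasts about 24 hours. Matched vehicle controls only for the solvent. Damaged cells might leak a little stored TNF-α, but a strong 24-hour response depends largely on new synthesis by living cells.

I therefore expect TNF-α to be well below vehicle, possibly near background at all three doses, because of toxicity. The exact extent needs measuring, but the drop could easily be mistaken for mast cell stabilisation, and a ketotifen effect would not tell the two apart.

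First run a dilution series from about 1 µM upwards under the same 24-hour conditions, with and without virus. Measure viability by ATP content or live/dead counts, and inspect for precipitate. At concentrations that leave the cells healthy, TNF-α should match vehicle, as your premise predicts.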